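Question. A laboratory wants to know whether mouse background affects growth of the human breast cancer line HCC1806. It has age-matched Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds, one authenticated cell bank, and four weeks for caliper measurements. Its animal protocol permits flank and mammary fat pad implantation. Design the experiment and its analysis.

Model answer. Rejection of human cells by T cells is the obvious concern, but Rag1-null mice have no mature ones.

The harder issue is that the question concerns the whole host, whereas an implant samples one neighborhood. Local conditions can determine whether a difference between animals affects growth at all. Choosing only the fat pad, as the natural home of breast cancer, could therefore yield a false verdict that background is irrelevant.

This is a risk to check for HCC1806, since the evidence comes from MDA-MB-231. With that line, strain differences can be detectable only under the skin, and a stromal gene's effect only in the fat pad.

Neither location can stand for the other, so cross strain with site. Randomize within strains to make six groups, all given the same dose and preparation. Pilot the variance and choose a comparison day before ulceration. Model log volume against strain, site, time and their interactions, with mouse as a random effect. Test strain by site directly, and confine any negative conclusion to the site that produced it.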